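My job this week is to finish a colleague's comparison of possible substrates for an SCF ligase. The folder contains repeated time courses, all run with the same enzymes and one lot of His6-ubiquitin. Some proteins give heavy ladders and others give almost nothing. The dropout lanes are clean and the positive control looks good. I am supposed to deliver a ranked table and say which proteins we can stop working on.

Before I drop anything, I need to see it with untagged ubiquitin. His6 can severely impair modification of one substrate while another substrate of that ligase proceeds normally. None of the controls in this folder would reveal that. I can keep the ligase-dependent positives, but the faint results and the order remain open.

First, I will put the weak proteins and a strong one through parallel reactions with His6 and untagged ubiquitin, at equal concentrations and with the original E2. Adding Flag-ubiquitin will help me tell a His6 problem from a broader intolerance of tags, though I cannot assume Flag is harmless.

Second, I will read the pattern. Rescue confined to a weak protein means the old comparison was unfair. A similar boost for weak and strong suggests something generally wrong with the tag or lot. With no improvement, I will turn to the E2, folding, ligase binding and priming modifications.

Third, I will generate the ranking data using 75 µM untagged ubiquitin, 0.2 µM substrate, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP. I will incubate at 30°C and quench in SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes, with ligase-free controls alongside.

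Fourth, I will try Cdc34 and UbcH5b separately, since they can differ in speed and in chain building. If UbcH5b is sluggish, I can use 1 µM E2 and 150 nM ligase.

Finally, I will blot for each substrate, measure its unmodified band U below saturation, and calculate 1 − U(t)/U(0). The table will list initial ligase-dependent conversion rates, because ladders detected by different antibodies cannot be compared.

I cannot just correct the old numbers. What is known about this effect is qualitative and comes from very few substrates, and charge repulsion is only a guess at its cause. I will also note that even our top candidate needs testing in cells.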